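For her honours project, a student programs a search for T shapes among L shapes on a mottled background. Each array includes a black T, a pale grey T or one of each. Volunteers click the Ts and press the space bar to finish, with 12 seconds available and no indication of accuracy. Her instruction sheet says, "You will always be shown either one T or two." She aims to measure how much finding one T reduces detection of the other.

Question 1. How will her sheet affect searching?

Volunteers will keep going until they find one T, then feel free to stop. Accuracy improves on lone Ts but hardly changes on pairs.

Question 2. Why does that distort her answer?

The estimate is P(black found alone) × P(grey found alone) − P(both found). Raising the product enlarges it without any extra second-target misses.

Question 3. What should she change?

She should write "zero, one or two Ts", accept the space bar without clicks, and ideally include empty arrays so that nobody is misled.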